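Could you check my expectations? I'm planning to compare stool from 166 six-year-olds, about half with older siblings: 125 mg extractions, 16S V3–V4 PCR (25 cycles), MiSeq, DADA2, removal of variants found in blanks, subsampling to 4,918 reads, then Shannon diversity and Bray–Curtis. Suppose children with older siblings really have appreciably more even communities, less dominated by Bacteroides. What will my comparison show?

A bacterium leaving the gut meets cooler temperatures and, at the stool surface, oxygen. Strict anaerobes stop growing and some die, but their DNA remains countable. Facultative organisms such as E. coli can keep dividing during a warm wait, so days in transit without preservative could shift the proportions. With ordinary prompt chilling, freezing or stabilisation, the shift is small beside the differences between children. To erase an appreciable sibling effect, storage would have to be very poor or differ systematically between the households, and nothing here suggests either.

At extraction, a Bacteroides cell breaks open readily, whereas a thick-walled Bifidobacterium or Ruminococcus may resist. Gentle lysis would therefore overstate Bacteroides, which bead beating largely corrects. The same cell meets the same treatment whichever child it came from, so this bias should alter the absolute percentages while preserving the direction of the difference. Its released DNA then passes through a moderate 25 cycles of amplification, with plenty of template from 125 mg of stool.

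Finally, its sequence must survive filtering and subsampling. A taxon at 1% contributes about 49 of the 4,918 reads, so the organisms that govern Shannon diversity and Bray–Curtis are well represented. An abundant Bacteroides variant could be discarded if a few reads strayed into a blank, but that would be obvious from the removal list and easily corrected. Typical reagent contaminants make up very little of a stool library.

The comparison should show higher Shannon diversity and lower relative abundance of Bacteroides in children with older siblings. With about 83 children per group, an appreciable difference in evenness should be detectable, although individual values will overlap. Bray–Curtis should also show a shift in composition, probably explaining only a few percent of the total variation as a rough estimate, so the ordination will look like two overlapping clouds with displaced centres.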